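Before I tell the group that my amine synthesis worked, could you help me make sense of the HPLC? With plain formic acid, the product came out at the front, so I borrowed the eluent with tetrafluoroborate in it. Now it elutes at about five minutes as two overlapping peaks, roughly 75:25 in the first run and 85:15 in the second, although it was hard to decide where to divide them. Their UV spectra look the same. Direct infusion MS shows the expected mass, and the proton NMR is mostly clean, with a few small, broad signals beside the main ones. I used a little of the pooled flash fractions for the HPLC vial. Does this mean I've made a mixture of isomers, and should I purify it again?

No, this isn't good evidence of isomers, and I wouldn't repurify yet. My bet is one amine peak split by the flash solvent in your vial. Retention with tetrafluoroborate can be disturbed by injected organic solvent, and any triethylamine or ammonia adds to that. Stable isomers should give a constant ratio, although your uncertain integration could account for the difference. Neither matching UV spectra nor the mass excludes them.

Dry a small aliquot thoroughly, dissolve it in the eluent at about 0.1 mg/mL, and inject 2 to 5 µL three times. If your amine is volatile, acidify it before drying. A single peak each time points to the solvent. If the shape still varies and the salt is only a few millimolar, try about 20 mM, since too little counterion may leave the peak sensitive to even tiny injections. If two peaks persist at a steady ratio, collect and reinject each: interconverting forms will regenerate both, while separate compounds will stay distinct and justify more purification.

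The small, broad NMR signals could be exchanging NH protons, partial salt formation or, if you have an amide or carbamate, rotamers. A D2O shake removes NH signals, and warming usually merges rotamers. Check that the spectrum represents the same pooled fractions.

For now, you can tell the group that MS and NMR support the expected product and that you're confirming purity. Keep the tetrafluoroborate eluent out of the mass spectrometer, where it lingers and suppresses ionization.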